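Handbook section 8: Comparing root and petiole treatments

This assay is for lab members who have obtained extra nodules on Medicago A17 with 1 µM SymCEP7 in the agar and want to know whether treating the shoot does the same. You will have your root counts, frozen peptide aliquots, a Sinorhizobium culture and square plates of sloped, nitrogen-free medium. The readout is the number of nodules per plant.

1. Make tenfold dilutions from 1 µM to 1 pM, plus water, and use 10 nM as the shoot positive control. The root dose reduces and delays nodulation on petioles, probably because it bypasses the endodermis. Expect promotion at 10 pM to 10 nM and none at 100 nM.

2. Start root treatments at least 48 hours before inoculation, because uptake is slow. Start petiole treatments by inoculation, because the susceptible zone is short-lived. Evidence for that deadline is limited, so test any later start alongside it.

3. Give four-day-old seedlings 10 µl on the cotyledon petioles, topping up daily for five days. Keep shoots and drops off the agar so that the routes stay separate.

4. Count about 24 plants per dose early and at day 14, to catch delays. Repeat independently.

5. Test each dose against water, two-sided, because monotonic fits hide reversals.

6. If promotion fails, try lower doses first, since excess can resemble failed delivery.

7. Check specificity with cra2 plants, which should show no promotion. Remeasure the curve whenever the peptide, species or conditions change.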